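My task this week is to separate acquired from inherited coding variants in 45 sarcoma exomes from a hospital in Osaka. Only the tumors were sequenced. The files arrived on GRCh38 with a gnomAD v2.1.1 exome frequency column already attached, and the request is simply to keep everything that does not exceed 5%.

I can't trust that column alone, because an old release can omit very common alleles and let them pass as mutations. I'll normalize the calls, annotate with current gnomAD exomes and genomes plus other global and Japanese panels, and reject variants above 5% in any ancestry-matched source. No entry will mean unknown, never rare.

The exome upgrade could reject about a quarter more variants. Support for that figure is limited, so I'll count removals under each release using these same calls. Whatever remains is still only a candidate.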